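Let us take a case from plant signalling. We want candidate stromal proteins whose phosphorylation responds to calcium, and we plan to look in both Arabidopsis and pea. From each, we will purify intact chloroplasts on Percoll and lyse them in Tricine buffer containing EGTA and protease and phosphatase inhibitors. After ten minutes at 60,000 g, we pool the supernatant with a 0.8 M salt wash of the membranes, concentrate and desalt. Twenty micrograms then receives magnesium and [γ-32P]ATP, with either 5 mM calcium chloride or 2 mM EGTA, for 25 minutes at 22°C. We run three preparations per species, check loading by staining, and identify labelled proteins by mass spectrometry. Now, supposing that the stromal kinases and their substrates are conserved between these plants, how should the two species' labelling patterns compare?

We can reason from what each reaction contains. The extract supplies both kinases and substrates, including proteins washed from the membrane surface, and we supply magnesium and labelled ATP. If the enzymes and their targets are conserved, the same transfers of phosphate should occur in both species, and the same ones should respond to calcium.

We might wonder whether EGTA from the lysis buffer could mask that response. For this to happen, enough would have to remain to bind nearly all the added calcium. We have desalted the extract, however, so 5 mM calcium will greatly exceed any residue, while 2 mM EGTA keeps free calcium very low in the paired reaction. Desalting also removes the salt from the membrane wash. Both species therefore experience the same strong contrast, which suits a search for candidates.

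We should not expect the autoradiographs to superimpose exactly. Orthologues can differ slightly in size, abundance and the phosphate they already carry, shifting a band or changing its intensity. We therefore compare calcium with EGTA within each species, using the stain to check loading, and then match the responsive proteins across species by mass spectrometry.

We expect broadly similar labelling patterns in Arabidopsis and pea: a shared background of bands labelled under either condition, and a corresponding subset whose labelling changes with calcium in the same direction. Those that recur across all three preparations of both plants will be our strongest candidates.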